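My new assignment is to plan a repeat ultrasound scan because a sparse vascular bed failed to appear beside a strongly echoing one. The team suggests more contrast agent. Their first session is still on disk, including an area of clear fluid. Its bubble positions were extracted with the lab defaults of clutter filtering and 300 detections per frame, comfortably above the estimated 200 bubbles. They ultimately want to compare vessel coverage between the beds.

Before booking anything, I should reprocess the old session with just one change, which is lifting the 300 ceiling. Spurious bright peaks count toward it too, so a whole weak bed can disappear despite the apparent headroom. If connected vessels stand out against the fluid background, the acquisition had captured them all along. Lifting the ceiling also lets false detections through, making coverage unreliable. I would therefore suppress clutter and subtract the fluid's intensity standard deviation before localizing again, and measure only once the fluid is nearly empty and counts settle naturally.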